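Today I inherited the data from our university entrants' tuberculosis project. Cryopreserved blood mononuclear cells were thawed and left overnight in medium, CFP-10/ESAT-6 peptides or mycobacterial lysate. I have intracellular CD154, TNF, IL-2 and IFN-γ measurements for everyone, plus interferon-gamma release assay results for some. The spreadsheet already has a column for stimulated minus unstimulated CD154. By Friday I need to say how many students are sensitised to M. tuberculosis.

Counting positive entries in that column is tempting, but it could inflate my answer badly. CD154 tends to run high overnight even in medium. With no true response, chance alone would put about half the differences above zero, and non-specific activation could add more. I cannot even call that count a minimum.

I need to regate on CD4 cells producing TNF, IL-2 or IFN-γ, counting each cell once. I will use the peptide wells, since lysate also picks up BCG and environmental mycobacteria.

For each student, I will tabulate cytokine-positive and cytokine-negative counts in peptide and medium, run a one-sided Fisher's exact test, and apply Benjamini–Hochberg correction across students. A call needs both an adjusted value no greater than 0.01 and at least a tripling over medium. My report must admit that faint responses can fail this rule.

The case against CD154 is not settled, and laboratories' experiences differ. I will therefore check how well each readout separates our release-assay positives from negatives. Cells showing only CD154 get their own column, marked as unresolved.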